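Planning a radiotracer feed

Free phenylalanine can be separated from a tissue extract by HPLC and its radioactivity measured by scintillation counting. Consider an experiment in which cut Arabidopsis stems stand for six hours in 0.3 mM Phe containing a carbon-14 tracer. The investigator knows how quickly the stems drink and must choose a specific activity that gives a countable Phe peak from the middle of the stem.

Base the calculation on about one-twentieth of the labeled Phe concentration in the bottom 2 cm, or a few nmol/g. The lignifying base apparently intercepts the rising supply. The required specific activity is then target dpm ÷ (expected nmol/g × grams extracted × fraction counted).

Working from uptake minus normal consumption can leave the peak a hundred times weaker than planned, partly because added Phe seems to accelerate its own use. Since the gradient is not widely characterized, count the Phe fraction from consecutive 2 cm pieces before the main feed.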